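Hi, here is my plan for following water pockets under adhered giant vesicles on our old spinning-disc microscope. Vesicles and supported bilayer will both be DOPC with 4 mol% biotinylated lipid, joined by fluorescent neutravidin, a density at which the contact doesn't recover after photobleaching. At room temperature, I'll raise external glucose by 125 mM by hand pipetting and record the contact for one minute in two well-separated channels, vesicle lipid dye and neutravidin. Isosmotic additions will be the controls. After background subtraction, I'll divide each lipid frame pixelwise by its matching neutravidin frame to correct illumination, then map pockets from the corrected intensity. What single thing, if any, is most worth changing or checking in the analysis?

When we add glucose, water leaves the vesicle, and some is trapped against the supported bilayer, lifting the membrane into pockets. The lipid signal changes as that membrane tilts and rises through the focal volume. Pipetting could also disturb the contact, but our isosmotic additions cover that, and well-separated channels make bleed-through a minor concern.

Next we divide by neutravidin, which corrects illumination only if the protein stays uniform and both channels share an illumination pattern. The lack of recovery after bleaching sounds reassuring, but it tells us only that the linkers don't exchange appreciably in a resting contact. It doesn't tell us that they stay put under pressure. A bridge a few nanometres long cannot span a visible pocket, so wherever one opens, the bridges must be pushed aside, break or pull their lipid anchors out. Since those anchors sit in fluid DOPC, we can reasonably expect depletion beneath pockets and crowding around them. Any protein carried upward with the membrane also changes focus.

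Our denominator is therefore likely to change at exactly the places we want to measure. If lipid and neutravidin intensities both fall by 30%, the ratio stays constant and a real pocket disappears. If neutravidin alone halves, we get an apparent doubling of lipid, while crowded rims become dark rings. The isosmotic controls would look fine because they make no pockets. Using a neutravidin frame from before the shock would avoid the moving pattern, but would still imprint any initial patchiness, and on an old spinning disc the two lasers may illuminate the field differently.

The division thus risks distorting or erasing the pockets, and it is the one thing we should change. We should correct each channel with its own fixed, dark-subtracted flat field, averaged over several areas of uniform fluorescent bilayer at the same settings, then map pockets from the lipid channel and read neutravidin separately.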